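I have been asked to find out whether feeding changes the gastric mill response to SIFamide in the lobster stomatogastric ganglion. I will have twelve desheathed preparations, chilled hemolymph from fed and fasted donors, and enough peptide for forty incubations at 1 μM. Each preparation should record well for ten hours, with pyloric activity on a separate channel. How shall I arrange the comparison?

With more incubations available than ganglia, I am inclined to reuse each one. That assumes the stimulus keeps its power, whereas biological effects often dwindle with exposure. I remember that Candida counts fall during a first day in fluconazole plus cyclosporin A and then rebound by the third. Nobody knows why, so I can borrow only the warning that an early effect may not hold.

If my first incubation weakens the next, the second hemolymph will seem poorer than it is. Alternating the order would just dilute a true feeding effect.

In the crab Cancer borealis, a single exposure to G-SIFamide in hemolymph suppresses gastric mill activation for hours, although the pyloric rhythm still speeds up. For lobster this is only a suspicion, so I will pilot it. In three preparations, I will apply my strongest treatment for 15 minutes, wash for the intended interval, and repeat it, judging recovery by the gastric mill response itself. In crab, the marker is inferior cardiac neuron bursts lasting a second or more, and I must see whether that transfers. Unless the second response reproduces the first, I will give each remaining ganglion one exposure, in a randomly assigned hemolymph, and compare between ganglia.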